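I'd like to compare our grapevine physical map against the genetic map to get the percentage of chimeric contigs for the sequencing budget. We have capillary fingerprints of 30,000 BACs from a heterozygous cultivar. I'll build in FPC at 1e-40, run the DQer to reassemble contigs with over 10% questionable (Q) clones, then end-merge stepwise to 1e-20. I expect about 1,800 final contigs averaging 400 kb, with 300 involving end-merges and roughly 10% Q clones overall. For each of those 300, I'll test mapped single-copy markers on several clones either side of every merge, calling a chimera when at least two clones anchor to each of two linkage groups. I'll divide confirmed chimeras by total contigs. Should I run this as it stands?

I want the chimeric fraction of the whole map, so I need both a reliable call and a numerator that covers the denominator. Requiring two clones on each linkage group protects against one stray clone or false marker hit. It misses false joins within a chromosome, but with 19 chromosomes those should be only about 5% of random joins.

Heterozygosity could split haplotypes into separate contigs. Indeed, 1,800 contigs at 400 kb total 720 Mb, against a genome near 500 Mb. Allelic contigs share a linkage group, though, so they won't create false calls.

What about coverage? I would test 300 contigs and divide by 1,800, which counts the other 1,500 as clean. End-merges at relaxed stringency are natural suspects, but does building at 1e-40 guarantee the rest? That cutoff makes coincidental band matching very unlikely. It doesn't exclude real band sharing through repeats or duplications, or a mixed-well fingerprint or chimeric BAC bridging two regions.

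The DQer doesn't close that gap. It only revisits contigs with over 10% Q clones, and a single bridge can join two well-ordered blocks while producing very few. With roughly 10% Q clones expected overall, I have little basis for assuming a flawless initial build. Such joins could also lie inside the 300 merged contigs, away from the junctions I test.

Could this affect the budget? If 30 merged contigs were chimeric, I would report 1.7%. If just 5% of the other 1,500 were too, the figure would be 105 of 1,800, or 5.8%. My planned calculation therefore gives only a lower bound, possibly several times too low.

I'll keep the assembly and the calling rule but change the sampling. Alongside the junction tests, I'll place markers near both outer ends of the merged contigs, and along a random sample of about 150 unmerged contigs. I'll then weight the two chimera rates by their actual shares of the map and budget from that estimate of between-chromosome chimeras, with its confidence interval.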